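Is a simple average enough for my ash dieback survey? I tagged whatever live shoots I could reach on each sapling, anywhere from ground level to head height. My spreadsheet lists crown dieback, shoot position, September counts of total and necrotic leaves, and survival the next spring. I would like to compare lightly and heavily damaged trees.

Sort by leaf count before averaging. Heavily damaged ash often produces vigorous collar sprouts, and despite all their foliage these can have far less necrosis and spring mortality than branch shoots. Mixing them in flatters the sickest trees. If they make up half a group and none dies, that group's apparent mortality is halved.

Report shoots with over 20 leaves separately, and compare your damage classes using the rest. The supporting evidence is sparse, so graph both outcomes against leaf count and position within each plot to see whether that dividing line suits your data.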